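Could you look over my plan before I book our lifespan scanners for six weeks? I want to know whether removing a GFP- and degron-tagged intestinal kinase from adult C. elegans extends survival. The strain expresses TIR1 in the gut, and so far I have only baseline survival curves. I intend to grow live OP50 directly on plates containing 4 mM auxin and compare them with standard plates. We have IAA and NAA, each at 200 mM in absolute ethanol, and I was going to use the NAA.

A survival curve reflects what the worms ate as well as which protein they lost. At 4 mM, both of your stocks may give poorer lawns than the water-soluble potassium salt, K-NAA, so dietary restriction could pass for a kinase effect. Picking NAA over IAA does not remove that risk. I would proceed in this order.

1. Obtain K-NAA and refrigerate a 250 mM aqueous stock at 4°C. Once the agar has cooled to around 50°C, each liter needs 4 mL for 1 mM, or 16 mL for 4 mM.

2. Try 1 mM first, imaging at 0, 30, 60 and 120 minutes. Express background-subtracted GFP in the target cells as a fraction of the untreated mean, avoiding autofluorescent gut granules. Go higher only if depletion is insufficient. Also image untreated worms with and without TIR1, which can lower a target by itself.

3. Work out the ethanol by multiplying its percentage in the stock by the ratio of final to stock auxin concentration. Your stocks give 0.5% at 1 mM and 2% at 4 mM. Each IAA dose needs its own matching control, whereas standard plates suit K-NAA.

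4. Examine equally seeded lawns on standard, solvent and auxin plates, plus K-NAA supplemented with ethanol. Nobody has established how large the growth difference is or whether the acid or the ethanol causes it. If you see one, drop the dose, move to K-NAA or dispense equal amounts of concentrated food.

5. Most importantly, run a survival pilot on both K-NAA and IAA, including their solvent controls and an untagged strain throughout. Good depletion does not guarantee the same phenotype on both, and neither is dependably superior.

Fill the scanners once that pilot is complete. In particular, do not accept a small extension, or an absence of one, from a single auxin.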